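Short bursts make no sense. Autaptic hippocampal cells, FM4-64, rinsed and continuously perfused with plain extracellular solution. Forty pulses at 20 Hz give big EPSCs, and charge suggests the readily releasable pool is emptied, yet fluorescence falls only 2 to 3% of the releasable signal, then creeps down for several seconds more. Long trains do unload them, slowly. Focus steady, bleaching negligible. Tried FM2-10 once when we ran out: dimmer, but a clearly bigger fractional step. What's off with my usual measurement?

Your measurement is most likely limited by how slowly FM4-64 leaves the membrane. The EPSC reports fusion immediately, but fluorescence only falls once dye departs and washes away. That takes seconds, and perfusion removes only dye already in solution, so some is retrieved before escaping. The continuing creep, slow long trains and bigger step with the less hydrophobic FM2-10 all fit.

I'd try these in order:

- Keep about 1 mM ADVASEP-7 or Captisol flowing through the wash, baseline and every train, with fast local perfusion, and check that EPSCs are unchanged. It captures departing dye and limits rebinding. A larger, faster step in the same cell implicates clearance.
- Measure the loss at its plateau, perhaps 20 to 30 seconds after the burst, against the extrapolated baseline. Asynchronous release may contribute, so check the current tail.
- Compare with FM2-10, also in scavenger, loading at 100 to 400 µM to recover brightness, and average across boutons. Whether scavenger fully clears FM4-64 is unsettled and may depend on the preparation, so confirm that the dyes now destain alike. If FM2-10 is still faster, improve clearance or use it for short bursts.

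Check your expectation too. The readily releasable pool is only a fraction of the recycling pool, often 10 to 30%, so even perfect reporting gives a modest step.

Brief fusion events can also retain dye, which a scavenger may mask, but these data alone don't establish kiss-and-run. If you need fusion counts or timing, use vGlut1-pHluorin, with bafilomycin to prevent reacidification. Even long FM4-64 trains can underestimate exocytosis, so don't pool rates measured with and without scavenger.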